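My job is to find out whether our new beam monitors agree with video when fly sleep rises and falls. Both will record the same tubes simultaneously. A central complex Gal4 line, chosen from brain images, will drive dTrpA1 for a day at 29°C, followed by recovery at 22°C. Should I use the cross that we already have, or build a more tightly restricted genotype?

Heat alters sleep by itself, but both instruments will watch the same warmed flies, so that's no obstacle.

More interesting is the reliance on a partly surveyed label, which can catch extra cells and lend their properties to the target. In dog tumours, a stain for dividing cells also colours inflammatory cells, inflating the tumour's score. Here, nerve cord neurons might produce a later drop that resembles a rebound from brain-induced sleep. Anyone claiming homeostasis would need to test both phases with tsh-Gal80.

That mistake needs a claim about which cells act, and I'm making none. Whatever moves the fly, both instruments should agree. I'll use the existing cross, score five motionless minutes as sleep, and compare the two records fly by fly during baseline, heating and recovery.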